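Feedback software is meant to let speakers hear their own vowels with the natural variation taken out. Even at the setting for complete removal, much of that variation can reach the headphones, probably because tracking and filtering are imperfect. Only an independent measurement of the output shows what was delivered.

Reaching experiments try to isolate unconscious learning by telling people to stop aiming on certain trials. Some deliberate aiming probably continues and is counted as unconscious learning, so a cleaner test removes the reason to aim. In both cases, an instruction to stop is mistaken for a stop, and the remainder is assigned to something else.

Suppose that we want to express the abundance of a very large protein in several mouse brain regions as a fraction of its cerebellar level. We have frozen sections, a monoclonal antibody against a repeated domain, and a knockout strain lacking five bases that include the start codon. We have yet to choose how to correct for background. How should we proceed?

The five-base deletion instructs the cell to stop making protein, and knockout staining is the output that may still contain some. Calling it all background would remove real signal from every region, and weakly expressing regions could appear empty. Unlike headphone output, however, the remainder is hard to settle with a second instrument, since discovery mass spectrometry can miss protein that antibodies detect. As in reaching, we need a condition that removes the source.

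Disrupting a start codon can leave up to about a tenth of normal protein, probably through a later in-frame ATG, though the amount for this gene is unknown. Obtain an independent whole-gene deletion, check its locus, and confirm that it has no transcript. Stain all three genotypes together, including overexposed views of the normally brightest cells. From unsaturated means, estimate the residue as (mutant − null)/(wild type − null), and use the null as the blank for each region.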